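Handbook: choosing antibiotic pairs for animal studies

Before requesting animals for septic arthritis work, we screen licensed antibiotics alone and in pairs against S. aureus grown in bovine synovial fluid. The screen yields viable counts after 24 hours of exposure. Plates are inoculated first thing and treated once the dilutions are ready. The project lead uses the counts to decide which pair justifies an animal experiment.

1. Screen against both microscopic aggregates and visible clumps. Joints can contain either, and the best pair may differ between them.
2. Schedule treatment by size. From 10^5 CFU/ml at 37°C and 200 rpm, expect 5–30 µm aggregates near 6 hours and clumps near 9. Treating whenever dilutions are ready confounds drug with size.
3. Check that schedule for each isolate and fluid lot, because experience elsewhere is inconsistent. Use the screening plates and take SYTO 9 confocal images before, at and after 6 hours.
4. At each target, add an equal volume of double-strength drugs in synovial fluid directly, so aggregates need no transfer. If the microscopic set has already clumped, repeat it with less incubation.
5. Count spare wells at dosing and treated wells 24 hours later. First bath-sonicate for 5 minutes and digest with proteinase K (100 µg/ml, 37°C, 30 minutes), since an intact aggregate yields only one colony. Confirm dispersal by Gram stain.
6. Favour pairs that kill at both sizes. Success at one supports only a claim about that size.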